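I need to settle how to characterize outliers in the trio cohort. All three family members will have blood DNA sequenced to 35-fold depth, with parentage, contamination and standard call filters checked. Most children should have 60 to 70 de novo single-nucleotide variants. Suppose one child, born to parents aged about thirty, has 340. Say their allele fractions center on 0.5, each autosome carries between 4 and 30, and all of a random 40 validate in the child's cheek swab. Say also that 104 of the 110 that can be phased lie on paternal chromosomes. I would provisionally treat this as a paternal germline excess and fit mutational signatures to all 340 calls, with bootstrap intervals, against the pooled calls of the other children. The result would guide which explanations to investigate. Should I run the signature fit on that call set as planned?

An excess of about 275 calls is far beyond counting noise or anything a thirty-year-old father's age would explain, so I first want to know whether they are real and when they arose. Forty validations out of forty put the false-call rate below about 7% with 95% confidence, whereas artifacts would have to make up 80% of the set to explain the excess.

A blood clone could produce real variants at fractions near 0.5, and cheek swabs contain some leukocytes, so the swab alone is not decisive. But mutations arising in blood or in the early embryo should fall about equally on the two parental chromosome sets. Here 95% of the phased calls are paternal. Scaling up gives roughly 320 paternal and 20 maternal variants, which leaves the maternal count about ordinary.

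Could these be inherited variants that were missed in the father? That would also give paternal phase, half fractions and perfect validation. However, a wrong father would yield vastly more calls and fail the parentage check, while a deletion or loss of heterozygosity in his blood would concentrate them in one region. Counts of 4 to 30 per autosome are about what chromosome lengths predict, and scattered dropout on this scale is implausible at 35-fold depth with standard filters.

The fit itself will include about 65 ordinary mutations, but they are only a fifth of the set, and the other children, sequenced and filtered the same way, show me what that background looks like. Keeping only the phased paternal calls would discard two thirds of the data for little gain in purity. With 340 variants I should detect a dominant distinctive process, although similar, flat signatures may trade weight, which the bootstrap should help reveal. An ordinary spectrum would not undo the excess.

I am confident in the provisional paternal germline reading and less sure that the spectrum will single out a cause. I will run the fit on all 340 calls as planned and use it to rank explanations.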